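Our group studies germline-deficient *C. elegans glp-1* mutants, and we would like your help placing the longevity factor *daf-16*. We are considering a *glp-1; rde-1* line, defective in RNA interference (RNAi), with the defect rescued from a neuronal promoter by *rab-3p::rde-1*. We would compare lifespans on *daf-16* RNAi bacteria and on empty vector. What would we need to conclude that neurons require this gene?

Most people would just repeat the survival curves, but repetition cannot identify the silenced tissue. In *eat-2; sid-1* worms, *rab-3p::sid-1* enables RNAi in the intestine too. Should your line behave likewise, gut knockdown could pass for a neuronal effect.

Grow your line, its unrescued parent and an RNAi-competent strain from hatching on intestinal *elt-2* RNAi, alongside empty vector. Stunting in your line but not its parent reveals leakage. If only the competent strain suffers, try comparing gut-reporter silencing with the parent's in older adults. Say "neurons, intestine or both" until you exclude the gut.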